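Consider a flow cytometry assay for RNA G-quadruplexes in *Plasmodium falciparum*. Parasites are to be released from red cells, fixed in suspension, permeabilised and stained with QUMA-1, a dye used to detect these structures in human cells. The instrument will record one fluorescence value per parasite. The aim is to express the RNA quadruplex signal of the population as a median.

A cytometer sums fluorescence from the whole parasite. On fixed *P. falciparum* slides, much QUMA-1 signal looks nuclear and is DNase-sensitive, so total brightness overstates RNA. That evidence is limited and qualitative, and suspensions need their own check.

Before staining, split the sample into three. Incubate one portion with DNase, one with RNase and one in buffer alone, then acquire matched stages at identical settings, using DAPI to confirm DNA digestion. Report as candidate RNA quadruplex signal only the fluorescence that RNase removes and DNase spares.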